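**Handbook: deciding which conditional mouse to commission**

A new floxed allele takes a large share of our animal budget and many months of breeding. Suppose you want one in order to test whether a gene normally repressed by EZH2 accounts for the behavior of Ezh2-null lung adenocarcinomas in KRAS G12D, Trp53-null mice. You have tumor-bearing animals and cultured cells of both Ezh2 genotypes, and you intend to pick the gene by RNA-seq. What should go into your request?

The request must show that the gene rises in both tumoroids and freshly sorted tumor cells. The top hit from a flask is an unsafe basis for a mouse. In this cancer, Ezh2 deletion raises Hox genes in monolayers but leaves them silent in tumoroids and tumors, so you could spend a year deleting a gene the tumor never expresses.

1. **Grow both genotypes as tumoroids.** They are harder to expand than monolayers but resemble tumors more closely. Start with roughly 5000 cells per 24-well Transwell insert, in a 1:1 mix of supplemented DMEM/F-12 and growth factor-reduced Matrigel. Replace the 500 µL in the lower chamber every other day for 10–14 days.
2. **Sort cancer cells from tumors of both genotypes.** Extract their RNA without plating them, because they are your evidence of what happens in the animal.
3. **Confirm excision by PCR, and use Foxp2 as the positive control.** Foxp2 rises in monolayers, tumoroids and tumors alike. A Hox control would make good samples look like failures.
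4. **Compare null with wild type within each system.** This keeps growth conditions from being mistaken for an effect of genotype.
5. **Take the overlap.** Require a log fold change above 0.5 and an FDR below 0.05 in both comparisons. Expect only a handful of genes.
6. **Keep those that lose at least half their H3K27me3.** Use spike-in-normalized ChIP, since the mark falls across most of the genome. Its loss ties the rise in expression to EZH2.
7. **Restore wild-type or catalytically inactive EZH2 in null cells.** A gene repressed through catalysis should fall again only with the active enzyme.

Commission the allele for the strongest gene remaining after step 7, and attach its tumoroid and sorted-cell fold changes to the request.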